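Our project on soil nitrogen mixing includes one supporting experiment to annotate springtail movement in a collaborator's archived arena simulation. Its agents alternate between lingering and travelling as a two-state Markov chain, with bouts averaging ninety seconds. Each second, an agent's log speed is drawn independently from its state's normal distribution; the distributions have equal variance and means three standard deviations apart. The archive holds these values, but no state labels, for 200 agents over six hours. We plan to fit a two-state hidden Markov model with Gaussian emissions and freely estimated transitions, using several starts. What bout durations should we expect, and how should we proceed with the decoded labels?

You should expect geometrically distributed bouts with a mean of ninety seconds and a median near sixty-two, assuming ninety applies to each state. About a tenth will last ten seconds or less, and about five percent will exceed four and a half minutes, so a wide spread is normal.

The usual way for a hidden Markov model to mislead is by turning autocorrelated speeds or non-geometric dwell times into spurious states and switches. Here the simulator uses Markov switching and conditionally independent Gaussian log speeds, so your model matches the generating process when fitted on the log scale. Poor estimation is also unlikely. You have 4.32 million observations and roughly 48,000 bouts, and several starts should deal with local optima.

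Overlap between the speed distributions matters a little more. Classifying each second alone at the midpoint would mislabel about seven percent of observations and shred long bouts. The model pools evidence over time, however. Each second contributes on average 4.5 natural log units in favour of the true state, while inserting a bout costs about nine for its two transitions. False bouts will therefore be rare, and boundaries will usually fall within a second or so of the truth. Real bouts of one or two seconds will often be missed, merging their neighbours, but these make up only about two percent of bouts. Decoded means should consequently run a few seconds long, without the same bias in the fitted transition probabilities. Truncation at the recording ends affects only two of roughly 240 bouts per agent.

Go ahead as planned, treating each agent as a separate sequence, decoding with Viterbi and calling the slower state lingering. Use the labels directly for annotation, and report each state's mean duration as the reciprocal of its fitted per-second exit probability. The remaining risk, losing a few very brief bouts, is negligible for this purpose.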